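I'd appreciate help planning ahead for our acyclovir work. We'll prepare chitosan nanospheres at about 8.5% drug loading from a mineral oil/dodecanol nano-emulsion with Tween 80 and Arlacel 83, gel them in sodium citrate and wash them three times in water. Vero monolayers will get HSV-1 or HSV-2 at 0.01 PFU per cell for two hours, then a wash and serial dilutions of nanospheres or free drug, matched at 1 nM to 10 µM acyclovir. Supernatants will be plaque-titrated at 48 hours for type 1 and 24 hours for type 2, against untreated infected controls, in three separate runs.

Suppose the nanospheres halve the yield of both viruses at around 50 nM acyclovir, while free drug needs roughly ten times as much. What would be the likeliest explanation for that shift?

Let's ask what a plaque count responds to. It measures infectious virus in the supernatant, so it falls if acyclovir blocks replication, if the cells are too damaged to make virus, or if the carrier interferes with virions. To separate these, we need to know how much carrier is present.

Acyclovir is about 225 g/mol, so 50 nM is roughly 11 ng/mL. At 8.5% loading, we have only about 0.13 µg/mL of nanospheres. Could that injure the monolayer enough to halve the yield? Chitosan toxicity generally takes tens to hundreds of micrograms per millilitre or more, so we are at least a hundredfold short. Residual dodecanol, oil and surfactant would also be far too dilute after three washes, even if they rivalled the particles in mass. Our top dose, about 26 µg/mL of particles, deserves a viability check, but it doesn't set the halfway point.

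Could chitosan itself bind virus or block entry? The first round of entry is over before we add it. Later spread could be affected, but 0.13 µg/mL is very little for that, and anything carried into the plaque assay is diluted further. With no drug inside, we would expect essentially the untreated yield at this dose, which blank nanospheres would confirm.

Could we simply be giving more drug than we think? A tenfold error would require a true loading of 85%, which is implausible for these particles. Any drug that leaks out early would just behave like free acyclovir.

So the likeliest explanation is better delivery of acyclovir into the cells. Free acyclovir crosses membranes only modestly, whereas chitosan particles can adhere to the monolayer, be endocytosed and release drug locally, giving viral thymidine kinase more substrate at the same nominal dose. We would read the shift as a real gain in potency in culture, with intracellular acyclovir measurement as the direct test of that mechanism.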